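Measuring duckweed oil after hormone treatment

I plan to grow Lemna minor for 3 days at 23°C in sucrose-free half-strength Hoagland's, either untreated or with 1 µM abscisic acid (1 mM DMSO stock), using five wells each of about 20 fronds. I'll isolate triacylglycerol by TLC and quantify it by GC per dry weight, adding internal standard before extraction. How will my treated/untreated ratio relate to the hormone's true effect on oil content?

Your ratio should be a fair estimate of the hormone's true effect on triacylglycerol per unit dry weight after three days, within the scatter of your five wells.

The one difference between the groups besides abscisic acid is the DMSO, which could in principle affect growth or lipids by itself. However, diluting a 1 mM stock to 1 µM leaves only 0.1% by volume. To distort the ratio, that amount would have to shift oil content appreciably within three days, and solvent stress in plants generally needs several times more, roughly approaching 1%. By contrast, 1 µM abscisic acid is a strongly active dose in duckweed, enough to slow growth and push fronds towards storing reserves. Adding 0.1% DMSO to the controls is easy and tidy, but it is unlikely to change your result.

The measurement also supports a direct comparison. Provided your internal standard is a triacylglycerol, such as triheptadecanoin, it travels with the oil through extraction, TLC and methylation, correcting for losses in each sample. TLC separates the storage oil from the much more abundant membrane lipids, and dividing by dry weight accounts for the groups finishing with different amounts of tissue.

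Divide the treated mean by the untreated mean and give a confidence interval using wells as the replicates. A ratio of two would mean that the hormone roughly doubled the oil per milligram of dry tissue.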